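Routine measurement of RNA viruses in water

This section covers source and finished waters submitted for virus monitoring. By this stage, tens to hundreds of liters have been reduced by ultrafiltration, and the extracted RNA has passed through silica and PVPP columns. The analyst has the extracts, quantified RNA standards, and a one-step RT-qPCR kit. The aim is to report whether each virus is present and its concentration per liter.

Analysts usually rely on BSA, but it may hardly relieve inhibition from the humics left after cleanup, so counts come out low or falsely negative.

1. Supplement the bulk mix for samples and standards with 25 ng/µL T4 gene 32 protein and 400 ng/µL non-acetylated BSA, as final concentrations. The former is the key addition. It probably aids reverse transcription and can raise the signal tenfold or more.

2. Do not use betaine or GC-rich enhancers instead, because they can stop RNA targets from amplifying.

3. Confirm the benefit locally, since evidence is sparse and laboratories disagree. Test spiked difficult extracts and spiked water in triplicate with each protein, both, and neither. Retain the mix giving the fewest failures and smallest lag behind water.

4. Measure that lag for every sample and target, correcting for native virus, because surrogates can understate it.

5. Above roughly two cycles, clean up again or dilute, and repeat. Diluting tenfold costs about 3.3 cycles, so it is the fallback. Record persistently inhibited negatives as inconclusive.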